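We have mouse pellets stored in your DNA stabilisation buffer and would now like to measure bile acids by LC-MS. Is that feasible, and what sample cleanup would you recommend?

It may well be feasible, depending on the buffer. Ethanol-based preservatives are usually compatible, while those containing concentrated salts, guanidine or detergents need cleanup. I can't tell which formulation you have, so check its safety data sheet and pilot a few spare samples.

1. Homogenise each pellet with its buffer, since bile acids leach into the liquid. Reserve some for DNA.
2. Add deuterated bile acid standards to a measured aliquot, then four volumes of cold methanol. Bead beat, spin at about 15,000 g for ten minutes and extract the solids again.
3. Dilute the combined supernatants to below 10 percent methanol and load onto a conditioned C18 or polymeric reversed-phase cartridge.
4. Wash thoroughly with water, then 5 percent methanol, to remove salts.
5. Elute with methanol, dry and reconstitute in 50 percent methanol for negative-mode LC-MS.

Include a buffer blank, and compare fresh stool split between buffer and direct freezing, checking the muricholic acids and taurine conjugates in particular. Detergents can survive this cleanup, so if suppression persists, dilute the extract or try weak anion exchange. Untreated frozen pellets are the best fallback. Without original pellet weights, report relative composition.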